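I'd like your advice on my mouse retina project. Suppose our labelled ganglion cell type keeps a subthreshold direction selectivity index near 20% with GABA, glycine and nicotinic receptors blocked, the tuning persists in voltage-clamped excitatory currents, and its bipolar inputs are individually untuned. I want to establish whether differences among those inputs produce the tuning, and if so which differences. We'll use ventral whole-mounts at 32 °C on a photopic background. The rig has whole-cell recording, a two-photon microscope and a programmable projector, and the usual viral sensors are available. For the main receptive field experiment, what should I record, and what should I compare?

Untuned inputs can sum to a tuned peak current if they arrive together in one direction and spread out in the other. The natural experiment is to look for slow bipolar inputs on one side of the arbor and fast ones on the other. Before settling on that, consider what else would shift their arrival times.

Imperfect voltage clamp could let dendritic properties shape the current, but imaging glutamate bypasses that and tests whether the inputs suffice. Ventral cones are dominated by S-opsin, which matters for choosing an effective short-wavelength stimulus, although a smooth opsin gradient is unlikely to create much timing difference across one arbor. Amacrine inhibition is largely removed by your blockers.

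Spatial differences among the inputs are harder to dismiss. A bipolar cell with a wider centre meets a moving edge earlier, even with identical kinetics. An extra 25 micrometres of radius buys 50 milliseconds at 500 micrometres per second. Surround strength also changes when the response peaks, and horizontal cell feedback can survive your cocktail. Each input could remain symmetric and untuned while a gradient in size or surround tunes their sum. Moving bars at one speed would make this look like a kinetic gradient, and flashes of one size could miss it.

I would therefore express iGluSnFR in the labelled type and, under the same blockade, map the full space-time receptive field at sites across each arbor, using flickering bars at several orientations that extend into the surround. Record that cell's excitatory currents to motion at several speeds as well. Compare centre size, surround, amplitude, latency and decay against position along its preferred axis. Then predict the currents from the summed inputs, allowing for rectification and sensor kinetics, and equalise one property at a time to see which removes the tuning. Size-based leads shrink as speed rises, whereas intrinsic delays stay roughly fixed. I am fairly confident this will separate the candidates, though I would not assume kinetics will win.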